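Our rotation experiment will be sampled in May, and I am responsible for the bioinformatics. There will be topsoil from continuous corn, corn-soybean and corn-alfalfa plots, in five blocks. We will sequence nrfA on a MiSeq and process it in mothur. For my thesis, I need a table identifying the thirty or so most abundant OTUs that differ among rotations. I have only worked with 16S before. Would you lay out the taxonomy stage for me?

Put most of your effort into the reference database. The natural choice, FunGene with its ordinary organism lineages, leaves many of the abundant nrfA OTUs that differ between farm treatments identified only as Bacteria. Those are the very rows of your table. References labeled by gene clade leave far fewer unidentified.

First, compile a FASTA file of nrfA sequences whose clades are already established. Go beyond cultured strains and bring in environmental clones that sit inside those clades, above all clones from soil. Where a lineage is incomplete, insert placeholders so that all entries have the same number of ranks.

Second, make the matching taxonomy file, with the clade in front of every rank:

`CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`

Look up the clade for the gene sequence itself. Never copy it from another entry on the strength of a shared organism name. The prefixes may help by separating unlike genes filed under one taxon, or the improvement may come from having nearer references. That question is open, and this database serves in either case.

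Third, classify one representative per OTU, substituting your own file names:

`classify.seqs(fasta=reps.fasta, reference=nrfA.fasta, taxonomy=nrfA.tax, method=wang, cutoff=50)`

The cutoff is a bootstrap percentage and says nothing direct about percent identity. Fifty is reasonable to work with, although it is not a demonstrated optimum.

Fourth, give the thesis table one column for clade and another for the deepest taxon that passes the cutoff. Placeholders do not count as taxa. When an OTU matches only a clade's clones, enter "clade only," since no organism has been identified. Enter "unclassified" for those that still fail.

In your discussion, claim fuller naming without claiming greater accuracy. The benefit is known from one agricultural soil setting and is not established for rare OTUs or exact sequence variants. Your abundant rotation responders fit that use well, so have the clade-labeled files ready for May.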